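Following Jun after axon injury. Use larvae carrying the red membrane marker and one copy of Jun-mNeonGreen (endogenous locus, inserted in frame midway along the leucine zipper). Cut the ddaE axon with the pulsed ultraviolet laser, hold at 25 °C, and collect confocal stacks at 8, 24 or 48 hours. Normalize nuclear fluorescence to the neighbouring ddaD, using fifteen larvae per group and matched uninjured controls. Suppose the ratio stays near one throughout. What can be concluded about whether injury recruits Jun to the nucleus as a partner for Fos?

A flat ratio describes the tagged protein, so its meaning depends on whether that protein behaves like Jun. The leucine zipper is the continuous helix through which Jun pairs with Fos, and pairing is required for DNA binding. Inserting a whole fluorescent protein midway along it will very probably disrupt both, even though the reading frame is preserved.

The controls would not expose this. The fusion can still fluoresce and enter the nucleus through its basic region, while the untagged allele supports normal development and injury responses. Any accumulation that depends on Fos binding, through stabilization or retention on chromatin, would be missed.

A parallel response in ddaD could also flatten the ratio, but that neuron is uncut, and comparing its raw intensity with uninjured controls would reveal a substantial change.

Nothing can therefore be concluded about recruitment of Jun as a Fos partner. The result shows only that a probably dimerization-defective fusion does not accumulate relative to ddaD at those times. The experiment needs a terminal tag shown to function without wild-type Jun, or antibody staining of native Jun. Partnership also needs an interaction assay, such as proximity ligation, because Jun already in the nucleus could engage Fos without changing in abundance.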